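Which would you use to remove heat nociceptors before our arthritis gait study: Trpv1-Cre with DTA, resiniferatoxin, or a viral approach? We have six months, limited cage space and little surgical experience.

I'd use systemic resiniferatoxin (RTX) in adult mice. It needs no surgery or breeding, takes about a month including recovery, and leaves development intact, which matters when gait is your readout.

A common regimen is 30, 70 and 100 µg/kg subcutaneously on three consecutive days, with vehicle for controls. Give it under isoflurane, keep the mice warm and watch their breathing, as the first dose causes intense nociceptor activation and hypothermia. Agree analgesia with your vet, pilot it in three or four animals, and handle the stock in a hood. Wait three to four weeks, then confirm loss of capsaicin eye wiping and longer withdrawal latencies on a 52 °C hot plate with a 30 second cutoff. Repeat this at the end and stain DRGs for TRPV1, since some function can return.

Record gait before RTX, after recovery and after inducing arthritis, comparing at matched walking speeds. Include RTX mice without arthritis so you can separate the two effects. RTX also removes many peptidergic fibres, which can alter inflammation, so measure joint swelling and histology before attributing better gait to less pain.

Trpv1-Cre with DTA is the weakest fit. Importing and breeding could take four months or more, and transient developmental Cre expression kills a much broader population than adult TRPV1 neurons, including many nonpeptidergic nociceptors and cold sensors. The lineage also includes some back muscle proprioceptors, whose loss might itself alter posture or gait. The cross is better when you want that whole lineage gone and already have the colony. If you use it, check thoracic DRGs and back muscle spindles, since lumbar counts and leg spindles can look normal.

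A virus is worthwhile if you need to target one joint, for example by injecting a retrogradely transported, Cre-dependent ablation AAV into the knee of Trpv1-Cre adults. However, you would still need the mice, and transduction is partial and takes time to optimise. Intra-articular RTX is an easier way to silence joint afferents locally, though the terminals can recover. If systemic dosing is poorly tolerated, intrathecal RTX by lumbar puncture is a good fallback, provided someone can train you.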